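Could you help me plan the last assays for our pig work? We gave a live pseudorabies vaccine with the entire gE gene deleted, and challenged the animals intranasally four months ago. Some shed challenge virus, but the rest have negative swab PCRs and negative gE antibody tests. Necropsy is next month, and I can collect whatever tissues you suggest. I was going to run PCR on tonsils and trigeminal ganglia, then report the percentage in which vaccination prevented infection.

Add a gE-specific T cell assay and gE tissue staining to your PCR. A quickly contained infection might leave neither detectable DNA nor seroconversion, and your vaccine cannot supply gE.

Collect live cells from the nodes draining the tonsils. Expose them to overlapping gE peptides, measure cytokine-positive CD4 and CD8 cells, and deduct the unstimulated background. Use vaccinated pigs that were never challenged to define positivity. Fix tonsil and spleen for gE staining, with a blinded reader comparing uninfected, vaccine-only and challenge-only tissues. Test cells even from pigs whose tissues stain negative, as immune memory can last longer than protein.

Present three groups: overtly infected pigs, pigs with only reproducible traces, and pigs negative on every challenge-specific test without an antibody boost. Call the second group probable controlled or cleared infection, including any with only trace challenge DNA. Hold unresolved negatives as indeterminate.

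Support comes from sparse macaque data, so verify detection in your known shedders. Because gE is present in virions, the inoculum itself might also prime responses. Avoid claiming either ongoing replication or sterilising immunity.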